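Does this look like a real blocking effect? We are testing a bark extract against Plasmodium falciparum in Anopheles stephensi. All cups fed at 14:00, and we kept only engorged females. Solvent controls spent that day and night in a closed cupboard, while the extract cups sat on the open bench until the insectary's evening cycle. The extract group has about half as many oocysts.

**Best answer:** You cannot tell yet, because your controls were darker. In Anopheles coluzzii, darkness from a few hours before feeding until the next morning raises oocyst prevalence and intensity, even with similar meals. Matching the hour and selecting engorged females therefore cannot be relied on, and an inactive extract could appear to block. Repeat with every cup dark for three hours beforehand, under foil while feeding, and in an opaque container for about 18 hours afterwards. For your species this is only a working expectation, so check it with dark and lit solvent controls.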